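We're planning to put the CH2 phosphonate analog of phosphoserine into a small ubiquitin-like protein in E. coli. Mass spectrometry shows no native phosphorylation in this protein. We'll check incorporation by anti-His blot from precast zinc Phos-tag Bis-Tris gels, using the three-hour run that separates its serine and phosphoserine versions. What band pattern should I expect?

Extra bands from native phosphorylation would normally be the first concern, but your protein has none.

I would be more careful about forecasting a mimic's behaviour from the residue that it imitates. Similarity in one respect doesn't fix mobility, so conditions that suit the original may display the mimic badly.

The tempting forecast is an intermediate band, because the phosphonate has a higher second pKa. In GFP, though, the analog can run far above both serine and phosphoserine, and it grows diffuse in runs long enough to part those two. The reason is unknown and the evidence comes from one gel system, so for your protein and gels this is only a suspicion. If it holds, three hours could give you a faint high smear that you would mistake for poor incorporation.

Expect the analog highest, provisionally, and settle it with standards of your own protein in all three forms. Stop identical gels at, say, one, two and three hours, and blot each from top to bottom. Choose the shortest time that gives a compact, well-separated analog band, even if serine and phosphoserine still travel together. Then score the band that matches that standard and appears only in analog-fed cultures, as a fraction of the total in the lane.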